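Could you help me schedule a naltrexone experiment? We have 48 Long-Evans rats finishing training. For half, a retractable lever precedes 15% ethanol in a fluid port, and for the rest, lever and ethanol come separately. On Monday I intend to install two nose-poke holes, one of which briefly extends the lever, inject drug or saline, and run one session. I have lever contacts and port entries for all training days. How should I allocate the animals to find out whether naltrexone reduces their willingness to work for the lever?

Book about four daily tests, and keep each rat on the same treatment throughout. With an ethanol cue, preference for the active hole may be absent at first, appear only in some later sessions, and be limited to sign-trackers, the rats that engaged the lever in training. If saline rats show no preference on Monday, you will have no conditioned reinforcement for naltrexone to reduce.

1. Identify sign-trackers from your training records. Randomize drug and saline within each training group, balancing sign-trackers across treatments.
2. The next day, remove the port and install the holes. You can let all rats explore briefly, with no lever or ethanol, and use their counts to balance side preferences when assigning the active hole. Pilot a duration over which poking declines but persists.
3. On each of the next four days, inject and test without ethanol. Each of the first three active pokes extends the lever for 2.5 seconds, after which it takes two pokes on average (variable-ratio 2). Inactive pokes do nothing. Stop 30 minutes after the first active poke, or at 60 minutes if there is none.
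4. For each treatment and day, calculate paired (active − inactive) minus unpaired (active − inactive).
5. Model treatment, group, hole and session together. Specify the drug contrasts and a comparison of sign-trackers with other paired rats beforehand, and correct for multiple tests.
6. Plot both holes across days, since a preference can emerge and fade. Report lever contacts separately, as they show attraction without establishing reinforcement.

Brief habituation does not ensure a first-day effect, so keep all four tests even if you include it. The idea that exploring new holes hides the preference is unproven, and rats may simply learn the response gradually.

The delay comes from one laboratory's ethanol work, while food cues elsewhere commonly work in one session with no habituation described. Check the timing in untreated pilot rats before committing this cohort.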